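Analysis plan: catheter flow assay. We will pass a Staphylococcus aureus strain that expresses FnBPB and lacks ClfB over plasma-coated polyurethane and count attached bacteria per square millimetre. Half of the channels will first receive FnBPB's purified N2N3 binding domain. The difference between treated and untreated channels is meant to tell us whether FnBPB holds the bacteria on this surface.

Calling unchanged counts "FnBPB-independent attachment" could discard a real interaction. On healthy corneocytes, FnBPB N2N3 fails to detectably block at least one ClfB-negative strain that adheres through FnBPB, whereas N2N3 from ClfB, which shares a ligand, inhibits it. Catheter material needs its own check.

We will therefore compare untreated channels with channels given FnBPB N2N3, ClfB N2N3 or a domain verified not to bind the coating, each at 6 µM. Provided the control changes nothing, we will keep FnBPB N2N3 if it inhibits without clumping. Otherwise, we will call its result inconclusive and adopt ClfB N2N3 if that inhibits.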